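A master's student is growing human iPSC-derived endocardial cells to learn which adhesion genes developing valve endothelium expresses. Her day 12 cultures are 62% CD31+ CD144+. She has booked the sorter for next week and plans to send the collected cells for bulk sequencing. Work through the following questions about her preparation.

**1. Why would sequencing all the double-positive cells mislead her?**

Vascular endothelial cells arise in these cultures and carry both markers. Their adhesion genes would be credited to endocardium, while true endocardial genes would appear weaker.

**2. Which cells should she collect, and would NPR3 help?**

From viable CD144+ singlets, she should take the LEPR+ CLDN5− cells, which represent endocardium including valve endothelium. CLDN5+ cells are vascular and belong in a separate tube. Selecting on NPR3 would retain chamber endocardium and lose the valve cells she wants. She needs antibodies to extracellular epitopes, fluorescence-minus-one controls for both thresholds, and live vascular cells to prove that the CLDN5 stain works.

**3. How can she tell whether it worked?**

The sort has had little testing across lines, so she should run a pilot with qPCR. Both tubes should express CDH5, with LEPR and CLDN5 following the gates. Independent markers should agree, with ART4 higher in the endocardial tube and A2M higher in the vascular one. Passing supports endocardial enrichment, but claiming valve identity requires benchmarking against primary valve cells.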